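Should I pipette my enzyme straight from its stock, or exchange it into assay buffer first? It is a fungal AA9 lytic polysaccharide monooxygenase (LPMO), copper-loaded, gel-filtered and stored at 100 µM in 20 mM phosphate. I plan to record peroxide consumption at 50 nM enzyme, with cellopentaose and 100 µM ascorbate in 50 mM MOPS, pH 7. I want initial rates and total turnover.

The usual fear is loose copper coming in with the enzyme, but your gel filtration has dealt with that.

Your stock does contain a concentrated supporting ingredient, and these can disrupt reactions through sheer abundance. Molar ascorbate, for example, can dissolve the dye aggregates it is meant to supply with electrons, probably by displacing their counterions. For some LPMOs, 50 mM phosphate slows copper reduction about tenfold and shortens survival during peroxide-driven turnover.

Such weak effects need a high concentration in the reaction itself, and you won't have one. Going from 100 µM to 50 nM is a 2,000-fold dilution, which leaves only 10 µM phosphate. Your enzyme will effectively be working in MOPS, the usual reference buffer. Skip the exchange, add 1 µL of stock per 2 mL of reaction, and record your curves as planned.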